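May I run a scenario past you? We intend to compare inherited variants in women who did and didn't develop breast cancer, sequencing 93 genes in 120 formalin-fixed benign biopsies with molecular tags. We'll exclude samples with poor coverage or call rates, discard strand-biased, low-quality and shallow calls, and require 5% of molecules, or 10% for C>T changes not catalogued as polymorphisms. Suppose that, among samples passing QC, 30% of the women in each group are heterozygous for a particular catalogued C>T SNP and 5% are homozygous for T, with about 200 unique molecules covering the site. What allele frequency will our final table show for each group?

You should see a T allele frequency of about 20% in each group. Heterozygotes contribute half of 30%, which is 15%, and the TT women add another 5%.

My first thought is whether filters aimed at formalin damage could remove real T alleles, since fixation also produces C>T changes. But this SNP is catalogued, so it faces the 5% threshold. A heterozygote should have about 100 T molecules out of 200, give or take roughly seven, and needs only ten to pass. Even the stricter cutoff would require just twenty. Homozygotes will be close to 100% T. At that depth, a real inherited allele should also comfortably clear the quality and strand filters.

Could damage create false carriers instead? A CC sample would need ten independent damaged molecules at this exact base, which is unlikely, and would still look nothing like a heterozygote. Your percentages already refer to samples passing QC, so exclusions don't alter the arithmetic. The table should read 0.20 for cases and 0.20 for controls.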